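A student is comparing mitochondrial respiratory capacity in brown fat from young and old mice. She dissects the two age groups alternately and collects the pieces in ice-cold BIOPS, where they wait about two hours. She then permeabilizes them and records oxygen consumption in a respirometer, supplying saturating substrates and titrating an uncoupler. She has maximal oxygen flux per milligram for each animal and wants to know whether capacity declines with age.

**Most people would first compare mean flux between ages. Is that sound?**

Yes. Report the difference and its confidence interval, treating mice as replicates.

**When does cold storage mislead?**

It misleads when the readout is basal heat from intact explants. Chilled brown fat can lose about half despite rewarming, while still reaching normal stimulated output. Those explants should wait in DMEM at 37 °C, for six hours at most.

**Must she change anything?**

No. She measures mitochondrial capacity in permeabilized tissue with supplied substrates, for which cold BIOPS is standard.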